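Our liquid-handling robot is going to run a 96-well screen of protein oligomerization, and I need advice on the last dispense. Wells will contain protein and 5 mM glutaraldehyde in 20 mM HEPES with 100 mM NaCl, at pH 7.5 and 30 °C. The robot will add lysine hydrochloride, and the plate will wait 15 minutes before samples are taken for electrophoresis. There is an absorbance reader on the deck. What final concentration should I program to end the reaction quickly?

The natural first move is to program the highest concentration the robot can deliver. That also loads the wells with salt, which slows the color-forming reaction between lysine and glutaraldehyde. With 15 mM each of glutaraldehyde and phosphate, no protein, pH 7.0 and 25 °C, roughly 50 mM wins on speed and 200 mM loses even to 20 mM. Your warmer, saline mixture lies outside the conditions where that is known, so spend one plate finding your own dose.

Fill wells with your buffer and 5 mM glutaraldehyde, omitting protein. Dispense pH 7.5 lysine hydrochloride to 20, 50, 100 and 200 mM, keeping final volumes equal. To expose the salt's contribution, give other wells 50 mM with an additional 150 mM NaCl, the same chloride load as your top dose.

Have the reader track 437 nm for an hour at 30 °C, then seal the plate and reread it at 24 hours. Subtract baselines and express the early readings as fractions of the endpoint common to the high doses, taking that as complete conversion. Program whichever concentration has the highest fraction at 15 minutes, and count the wait as cross-linking.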